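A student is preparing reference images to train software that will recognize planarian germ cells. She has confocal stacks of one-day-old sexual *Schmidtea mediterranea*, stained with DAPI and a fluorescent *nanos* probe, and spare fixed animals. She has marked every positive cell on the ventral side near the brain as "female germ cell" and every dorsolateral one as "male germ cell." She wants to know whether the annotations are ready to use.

Her female labels come from beside the hatchling brain, where probably somatic cells also express *nanos*.

**1. Which annotations are unreliable?**

The female ones are. Roughly 60% of those cells lack *piwi-1*, so the software would learn to overcount about 2.5-fold. The male labels can stand.

**2. How should she rebuild the set?**

She should stain the spare animals for both transcripts and label germ cells only where *nanos* and *piwi-1* surround one nucleus in a single optical section.

**3. Could *klf4l* replace *piwi-1*?**

No. Requiring it would discard nearly half the female germ cells.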